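A bacterial geneticist would naturally assume that restoring a missing protein restores its function. Yet inserting a working chromosome partition gene beside a defective one can give apparently normal protein levels while cells still fail to share out their DNA. Nobody knows why.

Drug formulators can be similarly disappointed. A medicine kneaded wet with surfactant and cellulose may show excellent solubility, yet dissolve more slowly than a plain dry mixture, probably because it must escape the cellulose. These cases share a logic: meeting one requirement says little about the rest.

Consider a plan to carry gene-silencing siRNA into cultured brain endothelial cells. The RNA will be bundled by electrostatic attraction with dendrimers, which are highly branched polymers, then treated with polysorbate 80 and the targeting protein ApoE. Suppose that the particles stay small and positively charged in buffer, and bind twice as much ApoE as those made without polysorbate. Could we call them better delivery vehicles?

Again the evidence concerns a prerequisite, and the claim a finished task, so any failure in between would be invisible. Bound ApoE resembles the restored protein or the high solubility, while cell entry remains as untested as DNA sorting or drug release. We might promote the worst formulation.

That happens with related siRNA complexes. Although polysorbate anchors ApoE usefully on solid nanoparticles, it can stop these softer assemblies entering cells while their size and charge look normal and they bind more ApoE. Whether dendrimers suffer likewise needs checking.

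Start by omitting the surfactant and adding ApoE directly, at 12.5 µg/mL for an hour. This gives a slight uptake gain with the common carrier polyethyleneimine and a larger one with a hydrophobic polymer. Then compare directly coated, precoated and uncoated dendrimer particles in cells, and choose by internalised RNA and gene silencing.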